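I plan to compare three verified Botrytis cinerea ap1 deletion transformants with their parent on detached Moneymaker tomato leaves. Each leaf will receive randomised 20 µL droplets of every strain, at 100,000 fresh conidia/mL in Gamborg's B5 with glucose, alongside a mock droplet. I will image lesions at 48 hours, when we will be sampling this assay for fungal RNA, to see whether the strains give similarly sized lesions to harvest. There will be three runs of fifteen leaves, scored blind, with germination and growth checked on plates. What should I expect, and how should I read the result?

My first instinct is to expect smaller lesions, because Ap1 controls peroxide defences and the leaf will produce an oxidative burst. But sensitivity to peroxide on a plate need not limit infection. Botrytis benefits from host cell death, has other stress responses, and will be starting from 2,000 conidia in a nourishing droplet. I therefore expect lesions close to the parent's, with moderate confidence.

The glucose and salts could hide a weakness in early establishment. That would matter for a general claim about virulence, but I am asking about the very assay we will harvest, so these are the right conditions. The same goes for timing, since a difference emerging on day four would not alter material collected at 48 hours. Poor germination or slow growth would show on my plates, and an incidental transformation defect should appear as one transformant disagreeing with the other two.

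The droplets themselves are fairly large and could spread, merge or roll off. Merging or runoff should be obvious in the images, however, and randomisation on shared leaves keeps uneven wetting from favouring a strain. The mock will show whether the drying medium injures tissue by itself. At 48 hours, lesions may extend only a little beyond the original droplet, so matching sizes could mostly reflect successful primary infection. That still answers my harvesting question, although equal areas need not contain equal fungal biomass or RNA.

I will run the experiment as planned, comparing each transformant with the parent within leaves and checking consistency across the three runs. If the differences are small and their confidence intervals narrow, I will treat the strains as giving comparable lesions for the 48-hour harvest, without concluding that Ap1 is dispensable in every setting. Wide intervals would leave the question open, while a consistent reduction in all three transformants would mean that our RNA comparison could partly reflect infection stage.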